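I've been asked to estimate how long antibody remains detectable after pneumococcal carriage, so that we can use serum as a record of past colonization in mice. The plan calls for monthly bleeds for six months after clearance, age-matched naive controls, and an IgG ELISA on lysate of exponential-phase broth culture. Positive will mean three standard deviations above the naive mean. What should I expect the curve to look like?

"Detectable" depends on what I offer the antibodies, and I'd be offering the organism in a condition unlike the one the host encountered. When growth conditions alter an organism's makeup, part of the response can find little to bind. A signal that starts artificially low will also cross a cutoff sooner as it decays.

These mice will have responded to biofilms on the nasal lining, whereas my antigen comes from suspended cells. So I expect a low curve, possibly turning negative while antibody persists. I could end up labelling former carriers as never exposed.

What is known is that carriage sera give more signal on biofilm lysate than on broth lysate, probably because it better resembles nasal growth. Whether that lengthens the detection window is only my suspicion. The gain requires a good biofilm former, so I'll stain our strain with crystal violet first. Then I'll lyse 24-hour adherent growth and mid-log cells identically, coat each at 2 µg/mL, and set separate naive cutoffs. I'll score a bleed as negative only if it falls below both.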